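A reactive aldehyde lies midway along an engineered microbial pathway from acid to alcohol. Making it more slowly can improve both growth and alcohol yield in a fermenter, possibly because less accumulates to harm the cells. Ranking enzymes by speed could therefore eliminate the best producer. In general, a vigorous first stage can be a poor guide to final output.

**Worked case**

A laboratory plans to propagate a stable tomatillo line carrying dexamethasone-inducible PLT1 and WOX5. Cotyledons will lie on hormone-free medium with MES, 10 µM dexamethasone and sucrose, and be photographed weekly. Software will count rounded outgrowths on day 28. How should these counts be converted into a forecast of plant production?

The forecast rests on an intermediate, produced under constant, widespread stimulation. Under strong drive, intermediates can pile up while finished product declines. Induction here is the counterpart of enzyme speed, and outgrowths occupy the aldehyde's position, although no common mechanism is implied. Any assumed conversion factor could greatly overstate production.

In the related tomato, dexamethasone throughout the medium yields masses of structures that remain globular. Delivery from a bead yields fewer embryos, but these can develop into plants. That evidence is qualitative, and tomatillo needs its own check.

Before forecasting, run the planned treatment beside explants on inducer-free medium, each bearing on its upper surface a 10 µl alginate bead loaded with 10 µM dexamethasone. Include solvent-only beads and follow all groups for at least eleven weeks. If tomatillo resembles tomato, loaded beads should give lower image counts but more plants. Base the forecast on rooted plants per explant.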